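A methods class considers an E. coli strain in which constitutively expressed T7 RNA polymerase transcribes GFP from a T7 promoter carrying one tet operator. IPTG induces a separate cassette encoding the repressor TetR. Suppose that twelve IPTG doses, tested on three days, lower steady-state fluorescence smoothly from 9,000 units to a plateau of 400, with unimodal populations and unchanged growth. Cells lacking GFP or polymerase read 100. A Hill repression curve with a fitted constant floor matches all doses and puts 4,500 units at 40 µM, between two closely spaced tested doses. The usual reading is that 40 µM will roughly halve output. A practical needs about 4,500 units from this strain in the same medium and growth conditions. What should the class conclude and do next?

Let's see whether anything separates this curve from the use we want to make of it. A Hill repression curve suits a system that has settled, whose cells behave alike, and in which the inducer changes expression without changing much else. With T7 polymerase in the circuit, those assumptions deserve a look.

The first thing I'd wonder about is the floor. A single tet operator may not shut off such a strong polymerase completely, and 400 units against a background of 100 does show some residual expression. That would matter if the model forced output to zero, or if we needed a tight off state. But the floor was fitted, the curve matches every dose, and our target is far above it.

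Could we be confusing half the output with half the repressible range? The midpoint between 9,000 and 400 is 4,700, while half the background-corrected output corresponds to a reading of 4,550. Both are close to 4,500, and the practical asks for the reading itself, so the distinction changes nothing.

Perhaps the average hides a mixture of bright and dark cells, or T7 expression burdens the cells so that repression speeds growth and dilutes GFP. The unimodal populations rule against the first, and unchanged growth rules against the second. Stable GFP could lag behind a change in transcription, but these are already steady-state measurements, and the practical uses the same growth conditions.

We might also object that IPTG acts indirectly, through TetR production, so the fitted parameters need not be binding constants. That is true, but we aren't asking them to be. We are interpolating between two closely spaced doses on a smooth response measured over three days, in the very strain and medium we will use. Almost any sensible curve through those points would give the same answer.

I'm very confident that the usual reading holds. The class should conclude that 40 µM IPTG roughly halves output, and use that dose for the practical, expecting about 4,500 units at steady state.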